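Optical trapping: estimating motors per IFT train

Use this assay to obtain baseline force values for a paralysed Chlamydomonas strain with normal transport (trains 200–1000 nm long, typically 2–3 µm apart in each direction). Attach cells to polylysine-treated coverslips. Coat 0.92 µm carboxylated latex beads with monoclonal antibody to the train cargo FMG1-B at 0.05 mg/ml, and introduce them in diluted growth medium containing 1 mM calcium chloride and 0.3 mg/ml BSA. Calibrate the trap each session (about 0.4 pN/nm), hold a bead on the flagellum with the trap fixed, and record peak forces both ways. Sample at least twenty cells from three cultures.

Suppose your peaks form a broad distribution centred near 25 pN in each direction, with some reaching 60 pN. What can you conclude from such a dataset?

At 0.4 pN/nm, your 25 pN peaks correspond to about 60 nm of bead displacement, and 60 pN to 150 nm. Both forces are well above the roughly 5 to 7 pN that a single kinesin can supply, so several motors must be pulling together.

The main question is whether they belong to one train, since a bead carries many antibodies. Although the bead is 0.92 µm across, its curvature limits contact with the flagellum to a patch roughly 200 to 300 nm long. Trains moving the same way are 2 to 3 µm apart, so that patch will usually grip several FMG1-B molecules over just one. Another train arrives roughly every second, whereas moving the bead 60 nm should take only a fraction of a second, even under load. A second train could join during a prolonged stall and contribute an occasional high peak, but this would have to happen in a large share of events to explain the centre of your distribution. An oppositely moving train would tend to reduce the force.

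Converting force into motor number needs more care. The membrane linkage may release before the motors stall, and motors in a team share load imperfectly. Both effects make division by a single-motor force an underestimate, so they strengthen the case for multiple motors while preventing an exact count.

You can report a baseline peak force of about 25 pN in each direction, most plausibly from individual trains driven by teams of motors. Assuming roughly 6 pN per motor, that means at least about four engaged in a typical event. The largest peaks suggest around ten, although that tail is less securely assigned to single trains. These estimates describe motors actively pulling rather than all those aboard, and similar forces in both directions need not mean equal numbers of kinesin-2 and dynein-1b, because their individual forces may differ.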